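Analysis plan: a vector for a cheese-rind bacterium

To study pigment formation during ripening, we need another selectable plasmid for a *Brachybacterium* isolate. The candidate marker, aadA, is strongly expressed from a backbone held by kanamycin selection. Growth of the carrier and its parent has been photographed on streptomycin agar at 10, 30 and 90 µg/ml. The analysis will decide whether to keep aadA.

Unless streptomycin already selects cleanly, we will also test spectinomycin, which aadA counters, before deciding. A negative on one drug and medium can hide a usable marker. Each antibiotic will be titrated separately on plates and in broth, with both strains side by side. Wherever they stop growing together, we will subdivide the interval below, because threefold steps can miss a narrow window. Doses that block the parent but support the carrier will be confirmed with fresh transformants, a plasmid check and a no-DNA control. Conclusions will be specific to each drug and medium.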